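An amyloid chemist who sees little glow from thioflavin T will assume that few fibrils have formed. With a non-ionic amphipol polymer present, though, amyloid-beta fibrils can be plentiful, their dye-binding grooves possibly coated over.

A protein purifier may similarly blame poor expression for a meagre yield from a nickel column. Yet some histidine-tagged, positively charged fusions are there and simply flow past, possibly with their tags concealed. Both workers see only what their reagent can reach.

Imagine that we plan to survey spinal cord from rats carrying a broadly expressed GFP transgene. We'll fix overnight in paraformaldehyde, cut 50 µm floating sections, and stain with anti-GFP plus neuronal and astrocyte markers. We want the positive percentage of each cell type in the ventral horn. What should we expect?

Once again a single kind of binding stands in for amount, so any covering will push the estimate down. Our antibody is the dye or the column, and fixation is the likely cover. We might report a mainly neuronal transgene when astrocytes express it too.

In fixed mouse brain, astrocytes can stain weakly for GFP despite bright neurons, and heating brings them out. For rat cord that is only a suspicion, so test it. Before blocking, incubate alternate sections in 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes. Image heated and unheated sets identically, each with non-transgenic controls. If masking matters, heating should raise the astrocyte percentage while the controls stay blank, and you should then heat throughout.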